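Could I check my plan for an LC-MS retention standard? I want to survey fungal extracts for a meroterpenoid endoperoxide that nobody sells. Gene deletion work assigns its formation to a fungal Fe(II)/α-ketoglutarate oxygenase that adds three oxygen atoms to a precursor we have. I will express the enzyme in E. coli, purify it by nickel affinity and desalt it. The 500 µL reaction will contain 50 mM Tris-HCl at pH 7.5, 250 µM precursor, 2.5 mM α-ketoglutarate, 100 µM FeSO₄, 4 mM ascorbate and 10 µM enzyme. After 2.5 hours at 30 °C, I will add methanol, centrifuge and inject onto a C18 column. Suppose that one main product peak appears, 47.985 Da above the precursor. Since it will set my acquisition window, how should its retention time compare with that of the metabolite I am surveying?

If the product is the natural endoperoxide, it should coelute with it under identical conditions. The mass shift fits three oxygen atoms, since 3 × 15.995 = 47.985 Da, but it establishes only a formula.

Several doubts are minor. Gene deletion supports the enzyme's role, bacterial expression is unlikely to change its selectivity, and one main peak argues against indiscriminate oxidation. Simple reduction of the peroxide to a diol would add two hydrogens, which the mass excludes.

The harder question is whether the product survives the reaction that makes it. With 100 µM iron and 10 µM enzyme, at least 100 − 10 = 90 µM iron lies outside the active sites, and 4 mM ascorbate can keep returning it to Fe(II). Ferrous iron cleaves endoperoxides to alkoxyl radicals, which can rearrange and hand the electron back. This catalytic process yields isomers, such as hydroxy ketones, with exactly the same mass.

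More iron, reductant and time could therefore give less intact endoperoxide. Over 2.5 hours, rearrangement might proceed far enough to leave one clean peak of the wrong compound. A hindered peroxide could survive, but nothing stated shows that this one does, and methanol does not remove the iron.

The retention times should therefore not be assumed to match. The working expectation is that the peak is a rearranged isomer with a different retention time, probably earlier if a new hydroxyl is exposed. This is an inferred risk, perhaps somewhat more likely than not, and the direction is uncertain.

The plan should be to prepare the standard with roughly one iron per enzyme and less ascorbate, sampling from the first minutes and extracting immediately into ethyl acetate. An early peak that gives way to another of the same mass, particularly on adding Fe(II), would be the likely endoperoxide. Until that peak coelutes with the metabolite from a producing fungus, the survey should monitor its exact mass across the whole gradient.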